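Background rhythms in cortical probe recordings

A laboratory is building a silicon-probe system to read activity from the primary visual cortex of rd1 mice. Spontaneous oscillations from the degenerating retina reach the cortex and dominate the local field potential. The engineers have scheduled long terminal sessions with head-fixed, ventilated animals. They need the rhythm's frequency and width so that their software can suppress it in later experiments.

A hasty calibration under urethane would put the stopband too low and make it too narrow. Urethane slows the rd1 retinal rhythm to about 7-8 Hz and sharpens it to roughly 1 Hz wide, and moving the electrode downstream does not undo a change at the source. Ketamine/xylazine leaves a retinal peak at 10-15 Hz, about 5 Hz wide, consistent in frequency with isolated retina. Paralysis and ventilation do not account for the difference.

1. Induce with intraperitoneal ketamine at 87.5 mg/kg and xylazine at 10 mg/kg. Supplement with 10% ketamine doses before this wears off at about an hour. Omit benzodiazepines, which can nearly erase the rhythm, and avoid isoflurane and barbiturates, which also enhance GABA-A signalling.
2. If paralysis is required, first work out the top-up schedule in unparalysed mice. Secure surgical anaesthesia and ventilation before giving pancuronium at 0.4 mg/kg intraperitoneally. Watch heart rate continuously and supplement at any sign of arousal.
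3. Tape back the whiskers and record in darkness at 0.1-500 Hz, sampling at 2 kHz. Add a corneal channel to help distinguish retinal rhythms from cortical ones.
4. Filter five-second epochs at 1-45 Hz, discard artefacts and average the spectra for each site.
5. Model log power as an aperiodic background plus Gaussians. The peak's mean is its centre, and 2.355 standard deviations is its full width at half maximum.
6. Place the stopband at the median centre across mice, and widen the median width to cover their spread. Expect about 11-13 Hz, with a bandwidth of at least 5 Hz.
7. Verify that healthy mice lack the peak and that it follows neither breathing nor heartbeat.

The evidence on anaesthetics is sparse and does not establish awake values. Keep the software tunable, recheck the spectrum in the state in which it will be used, and never pool across anaesthetics.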